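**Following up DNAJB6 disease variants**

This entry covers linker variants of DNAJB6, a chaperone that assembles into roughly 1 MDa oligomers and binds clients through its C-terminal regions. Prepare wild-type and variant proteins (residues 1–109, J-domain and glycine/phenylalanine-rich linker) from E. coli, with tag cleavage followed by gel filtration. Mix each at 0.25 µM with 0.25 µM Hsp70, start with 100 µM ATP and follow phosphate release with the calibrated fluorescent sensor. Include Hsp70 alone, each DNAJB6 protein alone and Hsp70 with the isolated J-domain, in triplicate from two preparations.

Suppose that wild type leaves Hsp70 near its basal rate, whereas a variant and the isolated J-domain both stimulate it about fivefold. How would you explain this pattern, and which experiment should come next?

I picture the wild-type fragment, dilute and monomeric, with its linker folded against the J-domain. It opens briefly, but most encounters with Hsp70 find the binding face covered. Because that contact is intramolecular, it survives gel filtration, waiting and dilution. A variant that loosens it would behave like the bare J-domain.

Could truncation have created the closed state? The missing domains would have to hold the linker off most of the time to overturn this reading. However, the fragment retains both contacting partners, and assembly and client binding occur mainly downstream. Those regions may regulate release, but I see little reason for them to abolish inhibition, and the variant has the same truncation. Contaminating ATPase would show in the DNAJB6-only controls.

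I would conclude that the wild-type linker autoinhibits the J-domain and the variant relieves this, almost fully at this concentration. Next I would compare nitrogen-15 NMR spectra of both fragments and the isolated J-domain, then titrate in ATP-bound, hydrolysis-deficient Hsp70. I expect wild type to be folded but occluded, and the variant to show lost linker contacts around helices II and III and the HPD motif, with stronger Hsp70 binding. Full-length assays can then address the consequences for clients.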